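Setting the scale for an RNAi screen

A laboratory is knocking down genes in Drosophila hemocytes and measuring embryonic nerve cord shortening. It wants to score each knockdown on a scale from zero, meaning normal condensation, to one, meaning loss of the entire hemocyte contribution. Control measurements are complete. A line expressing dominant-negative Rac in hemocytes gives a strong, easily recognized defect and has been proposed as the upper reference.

Set the upper reference with embryos that lack hemocytes altogether, such as a serpent mutant in which they never form. Dominant-negative Rac is unsuitable because it leaves living cells confined to the head, where their collagen IV accumulates. These embryos have herniated guts, misshapen cords and a stronger condensation block than absence of the cells produces. Using them inflates the apparent hemocyte contribution and makes every knockdown look too weak.

Validate the reference by staining entire embryos, heads included, at stages 13–14 and once more afterward. Measure all genotypes over the same age interval, beginning at stage 15, and calculate S = (initial length − final length)/initial length. Each knockdown then receives this score:

Score = [S(control) − S(knockdown)]/[S(control) − S(hemocyte-free)].

Tabulate herniation, kinking and severing, and treat affected embryos separately. Inspect hemocyte positions in strong hits, since a knockdown that stops migration could also add damage and score above one.

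Evidence for this bias is sparse, and collagen may not explain all of it. Running both candidate references together shows how they differ under local conditions.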